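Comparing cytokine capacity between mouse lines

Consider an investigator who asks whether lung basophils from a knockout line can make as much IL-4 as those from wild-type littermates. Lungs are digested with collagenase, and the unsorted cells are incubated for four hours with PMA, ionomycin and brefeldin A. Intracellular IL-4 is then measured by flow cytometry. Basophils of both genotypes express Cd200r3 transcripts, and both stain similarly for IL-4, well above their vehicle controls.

Before interpreting such an assay, consider whether the stimulus can activate the preparation. This becomes a concern when lung digests are treated with the anti-CD200R3 antibody Ba13. At 1 µg/mL, it may release no detectable IL-4, oncostatin M or LIF, although the basophils transcribe its target. The remedy is anti-FcεRIα (MAR-1) at 1 µg/mL, which needs no priming. Supernatants are taken at 3 hours, while background is low and LIF is still elevated. Experience differs among laboratories, so anyone using these antibodies should compare them directly.

Here, however, the stimulus is PMA with ionomycin. These agents activate protein kinase C and raise intracellular calcium without engaging a surface receptor, so the ordinary analysis applies. Gate live, single basophils, set the IL-4 threshold using controls, and record the positive fraction and fluorescence intensity for each mouse. Compare genotypes with the mouse as the unit of replication, and report the difference with its confidence interval. Similar staining supports a similar capacity to make IL-4 under these conditions.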